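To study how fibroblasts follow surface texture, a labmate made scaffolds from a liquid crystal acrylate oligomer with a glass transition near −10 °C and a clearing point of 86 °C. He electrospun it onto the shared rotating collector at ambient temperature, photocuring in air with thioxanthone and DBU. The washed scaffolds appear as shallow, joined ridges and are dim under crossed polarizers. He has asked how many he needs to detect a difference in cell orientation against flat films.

The replicate count depends on how different the scaffolds are from the films, and at present they may hardly differ. Joined ridges and weak birefringence suggest that the fibers flowed and relaxed before gelling. More replicates will not restore the missing texture.

He should first make a batch with the collector surface warmed by infrared lamp to roughly 50 °C, which leaves a good margin below clearing. Chilling might seem the natural remedy for fibers that run together, but these need crosslinks to hold them. Warmth seems to favor the curing reaction over flow, and it may help the solvent leave as well.

This advice rests on limited qualitative evidence, so he should also spin an otherwise identical unheated batch. Both need washing in dichloromethane before inspection, because undercured strands can look sound and then dissolve. Electron microscopy will show whether the fibers are distinct, and polarized microscopy will show whether they are aligned internally. Once he has reproducible scaffolds, cleaned of solvent and initiator, a pilot culture can supply the variability for his sample size calculation.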